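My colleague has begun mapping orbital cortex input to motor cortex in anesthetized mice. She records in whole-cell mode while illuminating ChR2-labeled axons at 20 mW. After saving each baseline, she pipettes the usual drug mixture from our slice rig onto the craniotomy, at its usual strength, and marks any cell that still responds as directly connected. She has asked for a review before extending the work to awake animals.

Replace the mixture with 1 mM topical tetrodotoxin (TTX) alone. Bath-strength TTX may leave deeper neurons active, so her current list could include indirect inputs. She can drop the convulsant 4-aminopyridine, because at this power in vivo direct EPSPs need no rescue. A surviving response should count only after current steps stop producing spikes.

About 15 cells tested this way will let her choose a baseline latency boundary, likely close to 5 ms. She can then sort awake recordings by latency with the same lighting, unless the groups overlap substantially, in which case TTX remains necessary.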